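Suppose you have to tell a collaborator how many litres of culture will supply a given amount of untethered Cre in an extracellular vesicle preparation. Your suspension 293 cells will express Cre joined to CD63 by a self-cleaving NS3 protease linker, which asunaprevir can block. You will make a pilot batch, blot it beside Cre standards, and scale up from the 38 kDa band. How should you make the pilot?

Your whole estimate rests on that band, so leave out the asunaprevir. It is tempting to block cutting in culture and then warm the purified vesicles to release Cre. But those vesicles carry almost entirely tethered cargo, and even 72 hours of warming frees no appreciable extra. You would be scaling up from next to nothing. Drug-free vesicles yield cleaved Cre plus some fusion, and warming doesn't help them either. So blot a drug-free, unwarmed pilot, and divide the amount your collaborator needs by its cleaved Cre per litre.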